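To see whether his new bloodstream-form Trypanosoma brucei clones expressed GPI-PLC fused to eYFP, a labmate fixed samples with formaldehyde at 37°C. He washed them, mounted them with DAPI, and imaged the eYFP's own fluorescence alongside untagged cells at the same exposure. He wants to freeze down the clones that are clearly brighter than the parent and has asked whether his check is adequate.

His check is adequate. Fixing bloodstream cells warm causes trouble when an antibody must reach a protein beneath the variant surface glycoprotein coat, which seems to become cross-linked into a Triton-resistant barrier. Immunostaining GPI-PLC would therefore call for chilling, washing and fixing at 0°C. Here, however, the light comes from eYFP itself, and no antibody has to get through. The untagged cells account for autofluorescence, so signal clearly above theirs supports expression of the fusion. He can freeze the bright clones as planned.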